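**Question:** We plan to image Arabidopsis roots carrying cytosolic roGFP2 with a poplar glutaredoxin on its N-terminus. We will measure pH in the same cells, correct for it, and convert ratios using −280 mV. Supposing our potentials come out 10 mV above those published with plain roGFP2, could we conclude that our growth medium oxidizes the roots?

**Best answer:** Most people would suspect pH, but you are correcting for that. I would question applying one protein's constant to a modified version, because a borrowed calibration treats the newcomer as identical and passes any difference into the result. A warming chamber set to give ordinary laboratory mice a fever, for example, overheats the C58/J strain.

Here, a lower midpoint would masquerade as more oxidized roots. Although glutaredoxin is a catalyst, attaching it can change the sensor itself. On limited evidence, GRX1-roGFP2 sits near −290 mV, against −278 mV for free roGFP2, which would cover your whole gap. For the poplar partner, this is only a suspicion. Titrate your fusion beside free roGFP2 in degassed reduced/oxidized DTT buffers at pH 7.0, allowing 2–3 hours, and recalculate with its fitted midpoint before blaming the medium.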